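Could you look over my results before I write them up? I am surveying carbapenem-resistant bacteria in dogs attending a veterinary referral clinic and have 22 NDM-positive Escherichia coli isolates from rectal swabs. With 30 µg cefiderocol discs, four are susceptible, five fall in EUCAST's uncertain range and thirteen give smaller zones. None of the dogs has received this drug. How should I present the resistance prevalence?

Hold off on a percentage, because your thirteen smallest zones need confirming as much as the five uncertain ones. Cefiderocol discs can make susceptible NDM producers look resistant well beyond the borderline, probably in part because uptake of the drug depends on iron in the medium.

With only 22 isolates, run broth microdilution on them all. Use iron-depleted, cation-adjusted Mueller-Hinton broth with 5 × 10⁵ CFU/mL, and incubate in air for 18 ± 2 hours at 35 ± 1°C. The minimum inhibitory concentration (MIC) is the lowest concentration leaving just faint haze or a button under 1 mm. Divide the number above 2 mg/L by 22, after checking that this is still the breakpoint, and name the method in your paper.

Evidence for this error comes mostly from human Klebsiella isolates, and your E. coli may well include real resistance. Show the MIC categories separately for zones above, within and below the uncertain range, so readers can see how the discs performed, and have a reference laboratory examine a few disagreements.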